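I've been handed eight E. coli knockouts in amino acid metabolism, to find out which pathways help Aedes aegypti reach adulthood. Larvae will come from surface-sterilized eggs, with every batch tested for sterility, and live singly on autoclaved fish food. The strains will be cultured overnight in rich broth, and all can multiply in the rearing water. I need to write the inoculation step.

The obvious fear is that stray microbes will cover for the mutants, but sterile food and the batch tests deal with that.

Less obviously, what I deliberately put in may contain the very benefit I'm trying to take away. With that benefit present everywhere, unequal treatments look equal. Synthetic links between organelles can behave alike until the natural link is depleted, probably because it was maintaining contact all along.

My equivalent of the natural link is broth-grown biomass, which larvae digest. At 10⁸ CFU/mL it can make defective fatty acid oxidation mutants look perfectly adequate, probably by serving as food. I don't know that these eight would be masked, but bacteria are rich in protein, so I could easily cross off a pathway that matters.

I'll therefore specify washed cells, serially diluted to about 10³ CFU/mL, with identical food rations and a wild-type pilot first. I'll plate the water at intervals, and washed larvae through the fourth instar. Poor development with normal counts will send a mutant on to complementation, while low counts will mean retesting at intermediate doses. I'll reserve 10⁸ CFU/mL for trying to rescue the hits.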